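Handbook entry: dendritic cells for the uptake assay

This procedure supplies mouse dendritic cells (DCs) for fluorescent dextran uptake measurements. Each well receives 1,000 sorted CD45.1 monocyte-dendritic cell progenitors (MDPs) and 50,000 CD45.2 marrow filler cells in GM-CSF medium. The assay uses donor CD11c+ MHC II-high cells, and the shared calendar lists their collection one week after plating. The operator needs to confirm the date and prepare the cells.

A one-week harvest is too early when cultures start from granulocyte-monocyte progenitors, whose DCs peak after two weeks. These wells start from MDPs, so the usual date stands.

1. Renew half the GM-CSF medium on day 3 or 4 to sustain growth.
2. Harvest around day 7, because MDP-derived DCs have peaked by then.
3. Pipette off the loose cells gently, so that adherent macrophages stay behind.
4. Sort live CD45.1+ CD11c+ MHC II-high cells to exclude filler and precursors, and proceed with the assay.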